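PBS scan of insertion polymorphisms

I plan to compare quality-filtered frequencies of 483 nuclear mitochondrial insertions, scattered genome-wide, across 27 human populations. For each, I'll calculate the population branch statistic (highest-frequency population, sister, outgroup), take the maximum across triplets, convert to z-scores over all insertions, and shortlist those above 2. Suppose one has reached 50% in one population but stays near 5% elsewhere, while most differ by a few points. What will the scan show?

The insertion at 50% should stand far above the rest and make the shortlist easily. A frequency of 50% against 5% gives a pairwise FST of roughly 0.4, depending on the estimator, and a transformed distance, −ln(1 − FST), of about 0.5. The sister and outgroup barely differ, so almost all of that distance belongs to the focal branch, giving a PBS near 0.5. Insertions differing by a few points should mostly score a few hundredths or less, even after taking the maximum across triplets.

What could undo this is one unusual region dominating the distribution used to calculate the z-scores. That would require either many linked insertions sharing an aberrant signal, or a single value large enough to swamp the standard deviation. These insertions are scattered across the genome and quality-filtered, so a single troublesome region should contribute only one or a few of the 483 values.

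The candidate itself does widen the distribution, but we can estimate by how much. A value of 0.5 shifts the mean by only about 0.001. If the background standard deviation were 0.02, including the candidate would raise it to roughly 0.03, still leaving a z-score around 16. Even with a background spread of 0.05, it would score around 9. Another equally extreme insertion would not bring it anywhere near the cutoff. The wider spread could drop some borderline insertions below 2, but standardization cannot change their ranking.

The obvious reading therefore holds. The scan will show most insertions clustered near or slightly below a z-score of zero, perhaps a few modestly above 2, and this insertion as a conspicuous outlier on the branch of the population where it reached 50%. It is strongly differentiated and is your leading candidate for follow-up as a possible target of local selection.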